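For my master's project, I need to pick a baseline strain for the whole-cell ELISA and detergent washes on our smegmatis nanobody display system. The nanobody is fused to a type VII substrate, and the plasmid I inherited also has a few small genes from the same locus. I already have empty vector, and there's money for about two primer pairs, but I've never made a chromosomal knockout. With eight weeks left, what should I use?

Use your current smegmatis strain carrying the same plasmid with the substrate's own esx pair deleted, if that's what the small genes are. It should still make the nanobody without exporting it, revealing background that empty vector misses. A secretion motif mutant is riskier, because it can vanish from the medium yet remain fully detergent-extractable, making real signal look like background. I wouldn't attempt a first knockout in eight weeks.

Sequence the whole plasmid first, looking upstream of your carrier for two adjacent esxA/esxB-like genes of about 100 codons each. Use one primer pair to delete both by whole-plasmid PCR, preserving the promoter, other genes, and the fusion with its ribosome-binding site. If there's no such pair, change the tyrosine and acidic residue of the YxxxD/E motif to alanine instead. It follows the helix-turn-helix domain and may be on a partner. Allow two to three weeks for cloning, sequencing and electroporation.

Neither control is guaranteed for your fusion, so validate it:

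- Grow the working construct, mutant and empty vector together to OD 0.6 to 0.8. Keep Tween identical and at or below 0.05%, because it strips surface material.
- Blot whole-cell lysate, medium, extract and extracted pellet. The mutant should make comparable amounts of fusion, with none in the medium or extract.
- For ELISA, start with about 10 to 50 million cells per well and detergent-free washes, using three independent cultures.
- For extraction, try 0.5% Genapol X-080 for 30 minutes at room temperature. Probe for GroEL2 or RpoB to check leakage, and a native surface protein to confirm extraction.

Save the second primer pair until you see those results. If the mutant is unstable or still exported (chromosomal esx copies might compensate), use it to delete the carrier, leaving a cytoplasmic tagged nanobody. That controls for lysis, although it says less about the export route. If a neighbouring lab already has a knockout of the relevant ESX system, borrow it with its parent, as that tests pathway dependence more directly.

Extractable protein isn't necessarily accessible to antibodies, so trust the intact-cell ELISA more for display if the assays disagree. Titrate your antibodies on the two strains you already have while the cloning runs.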